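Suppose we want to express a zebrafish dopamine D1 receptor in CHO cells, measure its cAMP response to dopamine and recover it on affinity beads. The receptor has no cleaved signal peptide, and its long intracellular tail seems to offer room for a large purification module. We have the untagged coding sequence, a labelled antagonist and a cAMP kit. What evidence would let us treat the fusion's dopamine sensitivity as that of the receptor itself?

The test follows from what determines each measurement.

1. Antagonist binding reports an intact binding site. It does not measure G protein coupling.
2. Saturating agonist reports the height of the response curve. Sensitivity is its position along the concentration axis, measured as the half-maximal concentration, EC50.
3. Height and position can change separately. In stable HEK293 lines, human A2A with a bulky C-terminal protein G/streptavidin-binding peptide cassette keeps tight antagonist binding and a comparable cAMP maximum, yet needs some 20 to 30 times more agonist than its N-terminally tagged counterpart.
4. Position also depends on receptor number, so isolating a tag's effect requires similar surface expression.

We therefore need full dopamine curves, run side by side on tagged and untagged cells with similar surface levels. From these we calculate:

Shift = EC50 of tagged receptor / EC50 of untagged receptor.

A ratio above one, beyond the variation among repeats and clones, means that the tag impairs signalling. The A2A pattern is not established for a fish receptor in CHO cells, so try the N-terminus first and let this ratio decide whether to keep it.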